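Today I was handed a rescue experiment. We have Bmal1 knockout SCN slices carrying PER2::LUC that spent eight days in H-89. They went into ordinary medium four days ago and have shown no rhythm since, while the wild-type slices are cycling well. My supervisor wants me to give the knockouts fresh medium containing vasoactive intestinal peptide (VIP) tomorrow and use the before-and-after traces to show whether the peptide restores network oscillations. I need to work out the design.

I first need to know whether these slices require rescuing. Knockouts coming off long H-89 exposure usually stay quiet after one washout and restart after the next. Tomorrow's VIP medium would be that second washout, so I could credit the peptide with something plain medium would have done. The cycling wild types do not settle this, and neither does H-89 being reversible.

So I will hold back the VIP. Once the present recording covers several of each slice's longest baseline cycles, I will move all the inserts, including controls, into new dishes with 1.2 mL of warm, drug-free medium and 0.1 mM luciferin. I will seal them and follow them at 36 °C for a week at minimum.

After detrending, I want to see several peaks spaced roughly as they were before treatment, however irregularly. One bump will not convince me. The second-change effect is not well established, so I will log how many restart at each stage. Any slices still silent can then be split between VIP and vehicle, with matched medium changes.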